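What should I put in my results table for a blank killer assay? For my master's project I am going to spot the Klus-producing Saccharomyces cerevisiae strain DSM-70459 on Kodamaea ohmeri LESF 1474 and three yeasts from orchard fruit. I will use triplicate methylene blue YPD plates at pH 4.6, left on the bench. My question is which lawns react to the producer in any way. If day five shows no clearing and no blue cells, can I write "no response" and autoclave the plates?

Keep them, because one of your lawns responds in a way that reading cannot detect. On that medium at room temperature, LESF 1474 forms a late white halo around DSM-70459. The halo is enriched in elongated cells, and there is no clearing, blue staining or detectable drop in viability. It disappears when the producer loses Mlus, the satellite RNA that encodes Klus.

That result belongs to that strain pair, so your orchard yeasts have to answer for themselves. If they behave similarly, throwing them out on day five would give you more false negatives, and keeping them costs almost nothing.

Take your usual clearing and staining scores on day five. Then leave the plates incubating and add a separate score for white rings. There is no fixed day to quote, so let the LESF 1474 plates set the finish: read everything for the last time when their halo is obvious.

Wherever you see a ring, do the following.

1. Pick cells from the ring and from lawn far from the spot on each replicate. Count elongated and normal cells in a haemocytometer. Thick growth can look white too, so you need a higher elongated proportion in the ring to claim a shape change.
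2. Bring both suspensions to 1,000 cells/mL, plate 100 µL of each on YPD, and compare colony numbers three days later. The ring's appearance does not tell you whether its cells are alive.
3. Grow the producer on YPD with 5.0 µM cycloheximide to cure it. Verify that Mlus is gone and that it no longer kills a sensitive lawn, then spot it next to the original. A ring lost on curing is satellite-dependent. A ring that stays should not be attributed to Klus.

For lawns that show nothing throughout, put "no killing or halo by day N; cell shape not assessed" in your table.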